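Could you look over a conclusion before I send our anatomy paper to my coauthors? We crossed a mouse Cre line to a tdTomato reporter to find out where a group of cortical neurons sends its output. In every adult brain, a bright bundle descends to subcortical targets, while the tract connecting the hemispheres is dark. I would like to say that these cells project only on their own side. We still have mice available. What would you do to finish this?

Inject a strongly expressing Cre-dependent AAV into one hemisphere before making that claim. A reporter can show a dense bundle while missing thin or scattered axons entirely, so your bright tract is no sensitivity control for the dark one. The cross also labels both hemispheres, hiding incoming branches among local ones.

Start with 200 nL of AAV2-CAG-Flex-ArchT-GFP, a green membrane-bound label, and wait three to four weeks. Cover several source areas and include large injections, since a negative from a small one says little. Compare each animal's result with its injection size.

Confirm that green cell bodies are also red and confined to the intended layer and side. Then search serial sections through both the tract and the opposite cortex, beginning at the site mirroring the injection. Branches may be visible there without an identifiable crossing.

If you find nothing, report the areas and sizes tested, and consider single-axon reconstruction. For now, write that no callosal axons were detected with the reporter and that this does not exclude a contralateral projection.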